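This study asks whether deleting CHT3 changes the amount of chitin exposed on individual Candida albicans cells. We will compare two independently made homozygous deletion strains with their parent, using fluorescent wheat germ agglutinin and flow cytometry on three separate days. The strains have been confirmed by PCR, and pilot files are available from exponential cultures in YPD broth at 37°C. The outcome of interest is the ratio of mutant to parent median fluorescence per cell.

Eligibility for analysis will depend on how the samples were grown. The pilot files will be excluded because cht3Δ/Δ cells form clusters in YPD broth. The cytometer records each cluster as one bright event, and gating those events away could leave an unrepresentative minority. Neither sonication nor growth to stationary phase is a dependable remedy.

Because the separation defect varies with growth conditions, all three strains will instead be prepared as follows.

1. We will streak them on Winge agar (0.3% yeast extract, 0.2% glucose and 2% agar, w/v) and incubate at 30°C for 24 hours.
2. We will restreak on fresh Winge agar for 14 hours at 30°C.
3. Cells will be taken directly from the agar, washed, and suspended in PBS, with no intervening liquid culture.

Support for normal separation on this agar is slim, so each batch will be checked before staining. We will score 300 particles per strain by microscopy and compute m, the number of cell bodies divided by the number of particles. A YPD-grown mutant will serve as the positive control for clustering. Acceptable mutant samples will resemble the parent in m and consist mainly of single cells and budding pairs.

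Equal cell numbers will then be stained. Singlets will be gated on area versus width, first in forward scatter and then in side scatter, and singlet fractions must be similar across strains. If clusters persist, we will measure individual cells by microscopy instead. After subtracting unstained background, we will calculate the ratio of medians for each mutant on each day.

Every result will state the medium, culture age and growth phase. Increased binding in broth may be partly a real wall change that does not carry over to plates, so a ratio near one will not prove that any broth difference was an artifact.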